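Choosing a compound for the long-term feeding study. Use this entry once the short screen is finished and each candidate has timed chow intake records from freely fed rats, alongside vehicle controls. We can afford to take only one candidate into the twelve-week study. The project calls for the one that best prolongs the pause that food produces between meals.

These records arise as rats top up partly emptied guts, so ranking by interval divided by meal size can favour compounds that merely shrink meals.

1. Recover leftovers with square-root emptying, starting from zero after a long pause: fullness = max(0, √(previous fullness) − k × gap/2)² + meal grams.
2. Use one k, fitted to control intervals, so candidates share a scale.
3. Regress following intervals on fullness by compound, with random animal intercepts and lighting phases separated, to distinguish baseline waiting from delay per gram.
4. Rank by slopes and predicted intervals at matched fullness, because meal sizes differ.
5. Measure the winner's emptying, since slowing can mimic greater sensitivity.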